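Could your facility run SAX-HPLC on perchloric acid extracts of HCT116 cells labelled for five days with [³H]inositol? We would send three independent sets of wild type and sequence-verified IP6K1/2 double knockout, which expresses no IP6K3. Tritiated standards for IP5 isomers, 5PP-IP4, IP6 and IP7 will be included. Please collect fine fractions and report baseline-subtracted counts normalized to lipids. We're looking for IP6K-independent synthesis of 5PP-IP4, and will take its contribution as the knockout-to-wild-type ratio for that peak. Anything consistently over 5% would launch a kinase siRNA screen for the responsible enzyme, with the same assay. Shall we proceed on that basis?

The number that would launch the screen is radioactivity eluting where the 5PP-IP4 standard does. In wild type, assigning most of it to 5PP-IP4 is reasonable, since IP6Ks make that compound from IP5. In the knockout, I can't assume the peak has the same composition. Removing the main source leaves any minor species sharing that position to dominate what remains.

PP-IP4 can carry its diphosphate at different ring positions, and it can derive from different IP5 isomers. These molecules have essentially the same charge, and SAX may not separate them. Your standards distinguish IP5 isomers but include only one PP-IP4, so they show where 5PP-IP4 runs without showing that the alternatives run elsewhere. A reproducible 10% residual could therefore be another isomer, with no IP6K-independent 5PP-IP4 at all. The screen would inherit that ambiguity and could return convincing hits for the wrong product.

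Other explanations worry me less. Verified disruption of both genes and absent IP6K3 argue against leftover IP6K activity. Fine fractions and the IP6 standard should expose spillover from that much larger peak, and five days should bring labelling close to equilibrium. Acid losses should be broadly similar in samples handled together. None of this identifies the residual, however, and three replicates would reproduce a co-eluting compound faithfully. Even with the right identity, the ratio describes remaining pool size, which depends on turnover and precursor supply as well as synthesis.

I would run the extracts, but make the screen conditional on one further result. If the residual exceeds 5%, have the corresponding material from unlabelled knockout cells identified by capillary electrophoresis with mass spectrometry, using a heavy-isotope 5PP-IP4 spike and conditions shown to separate the alternative positional isomers. If authentic 5PP-IP4 still exceeds 5% of its wild-type level, start the screen. If the residual is another isomer, or cannot be assigned, do not launch a screen for 5PP-IP4 synthesis on that peak.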